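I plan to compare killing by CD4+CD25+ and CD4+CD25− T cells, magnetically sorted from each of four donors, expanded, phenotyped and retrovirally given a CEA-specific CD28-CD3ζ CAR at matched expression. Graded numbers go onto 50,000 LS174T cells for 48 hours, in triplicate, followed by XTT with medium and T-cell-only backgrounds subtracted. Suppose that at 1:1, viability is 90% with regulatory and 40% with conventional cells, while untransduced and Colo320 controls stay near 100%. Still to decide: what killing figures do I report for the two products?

Consider what a CAR T cell experiences after landing in the well. On LS174T it meets CEA within minutes to hours and receives CD3ζ and CD28 signals. Over the next two days, a conventional cell enlarges, secretes cytokines, kills and may begin dividing. Its counterpart in the T-cell-only well gets no such stimulus. When XTT arrives, the stimulated cell may therefore reduce more dye than your background allows for, and that excess is counted as surviving tumour.

How much could this matter? T cells are much smaller than these carcinoma cells, which have also had two days to grow. As a rough illustration, if the T-cell background were a tenth of the tumour signal and doubled on activation, you would underestimate killing by ten points. That would most affect the conventional cells and so widen the true gap. To erase the difference, the regulatory cells would need an extra signal equal to half the entire tumour signal, beyond any excess from the conventional cells. That is implausible at 1:1, although the bias deserves more attention at higher ratios.

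The result could also depend on this receptor and target. However, both subsets meet the same antigen through the same CAR at matched expression, and the untransduced and Colo320 controls argue against nonspecific toxicity or medium exhaustion from cell numbers alone. Another receptor or line might change the size of the gap, which limits generalisation without making your comparison an artefact.

Report about 10% killing for the regulatory product and 60% for the conventional product, at 1:1 after 48 hours, alongside the donor values and full titration. Define these figures as 100 minus background-corrected XTT viability relative to tumour cells alone, noting that this includes any growth inhibition. The 10% is best described as little killing, unless it consistently separates from the matched untransduced control.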